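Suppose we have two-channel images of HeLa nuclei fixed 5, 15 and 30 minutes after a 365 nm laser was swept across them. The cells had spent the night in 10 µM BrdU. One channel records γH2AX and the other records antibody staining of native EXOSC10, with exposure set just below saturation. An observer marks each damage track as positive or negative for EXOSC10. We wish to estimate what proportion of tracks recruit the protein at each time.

Most of the brightest EXOSC10 signal in such images comes from nucleoli. Call their intensity N, and the extra intensity along a track S. Because exposure is limited by N, a track occupies roughly S/N of the display range. When that ratio is small, the observer records a negative despite real recruitment.

Longer exposure multiplies both terms equally. Moving protein out of nucleoli, however, lowers N and probably raises S by enlarging the free pool. Nucleolar retention depends on ribosomal RNA synthesis, so we should inhibit RNA polymerase I.

There is one constraint: S appears to depend on polymerase II transcription. Inhibiting both enzymes would free the protein while impairing its recruitment.

We therefore apply actinomycin D at just 40 nM, starting one hour before irradiation, identically for every time point. After confirming redistribution in undamaged nuclei, we compute 100 × (γH2AX tracks with EXOSC10)/(all γH2AX tracks).

This argument predicts no particular fold gain. Having changed the available pool, we must also report the time course as that of pretreated cells and examine drug-free dishes alongside.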